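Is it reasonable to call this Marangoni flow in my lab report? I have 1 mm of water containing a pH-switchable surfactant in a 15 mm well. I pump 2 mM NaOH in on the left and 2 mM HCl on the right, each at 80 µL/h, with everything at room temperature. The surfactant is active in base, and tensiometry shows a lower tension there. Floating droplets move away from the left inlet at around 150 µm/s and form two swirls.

Yes, that is the sensible interpretation. There is a known difficulty with molar acid and base, which are several percent denser than water and can set a layer like yours swirling even when no surfactant forms. With those feeds, movement away from the base would tell you little.

Yours are 2 mM, so their density excess is only about 0.1 kg/m³ or less. The buoyant speed is roughly Δρgh³/(48μL), where Δρ is that excess, g is gravity, h is depth, μ is viscosity and L is width. It comes to around 1 µm/s. Pumping is of the same order, and neutralisation releases very little heat at this dilution. You are seeing motion about a hundred times faster, directed from low tension toward high tension.

Carry on with the standard treatment. Measure the surface speed u over a couple of minutes and calculate the driving tension difference as 4μLu/h, which is about 0.01 mN/m for your numbers. Don't worry if your tensiometer gave a far larger difference, because separate solutions provide only an upper bound for a flowing surface.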